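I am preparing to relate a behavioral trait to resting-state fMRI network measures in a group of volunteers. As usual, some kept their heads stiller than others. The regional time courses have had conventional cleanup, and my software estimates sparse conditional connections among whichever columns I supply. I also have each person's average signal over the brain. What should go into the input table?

Supply only regional residuals. Obtain them by regressing each time course on the brain average plus an intercept, then run graphical lasso. This lessens the dependence of graph metrics on movement. Supplying the average as its own column seems equivalent, yet leaves that dependence intact. Without prior regression, expect motion effects at approximately 5–25% edge density, subsiding only in denser networks.

Few data support this comparison so far, so check each metric's correlation with mean framewise displacement at matched densities, with and without regression. Retain both analyses, because regression can distort differences of interest.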